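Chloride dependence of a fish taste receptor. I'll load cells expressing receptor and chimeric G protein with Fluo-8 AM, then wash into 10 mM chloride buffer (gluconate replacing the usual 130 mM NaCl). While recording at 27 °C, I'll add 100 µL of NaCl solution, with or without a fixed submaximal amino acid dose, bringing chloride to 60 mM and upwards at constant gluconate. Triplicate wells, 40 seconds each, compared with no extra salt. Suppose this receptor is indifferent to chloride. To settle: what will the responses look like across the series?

Your comparison wells differ from the test wells in more than chloride. Holding gluconate constant sensibly keeps its calcium binding roughly matched, but it means the NaCl goes on top of an already isotonic buffer. Going from 10 to 60 mM chloride adds 50 mM NaCl, or roughly 100 mOsm, and reaching 140 mM adds roughly 250 mOsm. Sodium and ionic strength rise alongside. Against a starting value near 300 mOsm, even your first step is a substantial hypertonic shock, and cells shrink within seconds, well inside your recording.

Shrinkage can shift the signal from a single-wavelength dye such as Fluo-8 by changing cell geometry and the dye's environment, and it can disturb resting calcium. The no-extra-salt wells control for the injection but experience none of this. In a whole-well reading, the optical effect may be modest, since the total amount of dye is unchanged.

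Subtracting the salt-only trace would remove that offset, but it would not cancel a change in how strongly the cells respond. Hypertonicity can alter, and commonly dampens, signalling from G protein to calcium release. A submaximal amino acid dose sits where such changes show most clearly, and an osmolality increase of a third to nearly double is ample to matter.

I would therefore not expect a flat series, even from a chloride-indifferent receptor. Most likely, salt alone will give small, dose-dependent baseline shifts, while the amino acid response will be modestly affected at 60 mM and increasingly blunted above it, mimicking chloride inhibition. The departure from flatness is a safer prediction than its direction, which depends on the cells. To isolate chloride, exchange it for an anion such as methanesulfonate at constant sodium, osmolality and free calcium. Also run your present series with osmotically matched mannitol, with receptor-free cells, and with an agonist for an endogenous calcium-mobilising receptor.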